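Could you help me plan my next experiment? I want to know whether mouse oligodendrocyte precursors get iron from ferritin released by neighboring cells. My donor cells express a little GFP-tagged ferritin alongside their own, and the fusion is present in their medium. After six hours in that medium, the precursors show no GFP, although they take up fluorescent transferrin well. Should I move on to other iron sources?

Keep ferritin on your list. Divide tags per carrier by iron atoms per carrier. A few GFPs on a cage holding thousands of atoms give about 1:1,000, against roughly 1:1 for transferrin, so equal iron delivery could be invisible. GFP might also hinder receptor binding, which antibody amplification cannot fix.

Ask whether untagged ferritin relieves iron starvation.

1. Deplete the precursors gently with deferoxamine, then wash it out. Well-fed cells have no deficit to correct. Confirm that they still internalize transferrin normally.
2. Collect serum-free, transferrin-free medium from washed iron-fed and iron-depleted donors.
3. Apply each medium and measure transferrin receptor mRNA, which falls as usable iron arrives. Use fresh medium as the baseline, and set the duration with iron-loaded transferrin as a positive control.
4. Immunodeplete any donor-made transferrin, verify its removal, and retest. Separately, test matched free iron.
5. Compare purified loaded, iron-free, and heat-denatured ferritin. The intact loaded protein should work best.

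Ferritin is implicated if recovery needs iron-fed donors, persists without transferrin, and is not reproduced by free iron. That would still leave endocytosis and uptake by healthy cells unproven.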